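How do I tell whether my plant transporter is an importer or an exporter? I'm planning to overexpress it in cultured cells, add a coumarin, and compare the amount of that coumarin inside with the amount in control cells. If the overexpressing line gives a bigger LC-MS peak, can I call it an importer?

You could end up publishing the opposite of the true direction. Plant cells can store coumarins as glycosides, which your parent peak leaves out. Tobacco BY-2 cells overexpressing the exporter NtPDR3 can show more free fraxetin than controls while holding about fivefold less glycoside. That is reason enough to check your own system.

Run fed and unfed cells and look for conjugates, which gain 162.053 Da with each hexose. If metabolism is negligible, parent in cells and medium is sufficient. Otherwise, measure parent plus conjugates in both.

Use equal cell densities and identical induction, and start with 20 µM for 60 minutes. Filter, freeze both fractions straight away, and extract the cells with acidified methanol. Use standards to get total moles inside (C) and outside (M). Compare C/(C + M) between lines, checking (C + M)/amount fed for uneven losses.

Less conjugation also means less retention, so independent evidence, such as poorer secretion from silenced plants, strengthens the case. Meanwhile, if your line retains less overall and its medium contains more, make export your working conclusion, however large the parent peak.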